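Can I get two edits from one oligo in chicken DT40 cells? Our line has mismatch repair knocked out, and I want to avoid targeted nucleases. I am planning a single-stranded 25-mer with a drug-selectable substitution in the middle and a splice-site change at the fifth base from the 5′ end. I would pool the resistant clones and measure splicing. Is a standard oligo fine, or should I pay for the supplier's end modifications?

Hold off on pooling, because resistant clones may not have your splice change. In repair-deficient mouse embryonic stem cells, that layout gives both edits in only about a tenth of selected colonies. If DT40 is similar, you could mistake a mostly unchanged splice site for a harmless mutation.

End modifications don't fix this in the mouse cells, where the oligo is cut internally. Terminal phosphorothioates add no retention, and an acridine or locked nucleic acid (LNA) on the end mainly buys more colonies of the same kind.

I would try phosphorothioates at exactly 5–6, 6–7 and 7–8, with an LNA at the selected base. In the mouse system that can give about 90% double edits among selected colonies, though not necessarily more of them in total. Chicken cells might not follow suit, so run the same oligo without phosphorothioates alongside. Count resistant clones per cell plated and sequence around 20 from each.

Stick with the plain oligo if it retains the splice change. Switch if protection clearly raises the share and gives enough clones, and pool only the confirmed double edits.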